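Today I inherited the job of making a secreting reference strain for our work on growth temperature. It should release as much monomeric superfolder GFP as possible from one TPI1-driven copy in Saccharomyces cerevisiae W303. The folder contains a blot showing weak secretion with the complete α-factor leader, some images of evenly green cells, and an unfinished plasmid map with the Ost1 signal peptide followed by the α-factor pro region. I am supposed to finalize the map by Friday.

I should fuse Ost1 straight to the mature GFP and strike the pro region, Kex2 site and spacer from the map. The junction must still allow signal peptidase to cut. This also spares me incomplete Kex2 and Ste13 processing.

I can see the appeal of the draft, which promises efficient ER entry followed by quick export. But those evenly green cells suggest GFP stuck in the cytosol behind a posttranslational signal. Easing that problem is most of what the pro region does for this protein, and cotranslational Ost1 fixes it unaided. Quicker export buys nothing further, probably because bulk flow is enough. Meanwhile, our strain has working Vps10, which takes a larger toll on the hybrid by routing GFP to the vacuole. The draft would be a good design for Pichia, but here I expect it to secrete less.

Not every lab finds the same ranking, so I will check mine. I will make single-copy integrants of the direct fusion and the draft, grow them beside the old strain, and immunoblot matched amounts of medium and cells. Band size will tell me about cleavage, with mass spectrometry if it is ambiguous.

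Next comes microscopy. The cytosolic haze should disappear. ER rings are acceptable if the medium contains more product. I will use FM 4-64 to identify any green vacuoles.

If I find them and may alter the strain, I will delete just domain 1 of Vps10, which largely spares hydrolase sorting, and make sure carboxypeptidase Y remains intracellular. Even the direct fusion may gain two- to threefold. With synthesis unchanged, an F-fold rise implies a previous loss of roughly 1 − 1/F.

My note on the map will say that much stronger expression or a different protein, even another fluorescent one, calls for retesting all three leaders for amount and processing.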